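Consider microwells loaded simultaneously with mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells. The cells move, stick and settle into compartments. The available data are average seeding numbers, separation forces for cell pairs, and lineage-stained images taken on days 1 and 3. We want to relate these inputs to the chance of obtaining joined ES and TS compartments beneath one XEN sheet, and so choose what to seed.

Begin with the forces. ES and TS each cohere strongly, at about 2 nN, and form clusters. XEN–ES adhesion, about 0.8 nN, exceeds ES–TS adhesion, about 0.6 nN, so XEN tends to win the ES surface.

However, it can only occupy what its numbers allow. If n XEN cells each cover area a on an ES cluster of area A, the fraction left for TS is roughly max(0, 1 − na/A). Once n reaches A/a, none remains. Number therefore changes the arrangement while every force stays constant. Because sorting mostly stops within a day, early exclusion tends to persist.

It follows that XEN should start below A/a and complete its sheet later. With five or six ES and twelve to sixteen TS cells, begin at four or five XEN, and expect exclusion near ten. Vary XEN alone, selecting for ES–TS contact on day 1 and enclosure of both on day 3. Recalibrate whenever ES number or cell size alters A.

This geometry is approximate, random loading blurs the threshold, and findings conflict between laboratories. Test the prediction with your own dose series.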